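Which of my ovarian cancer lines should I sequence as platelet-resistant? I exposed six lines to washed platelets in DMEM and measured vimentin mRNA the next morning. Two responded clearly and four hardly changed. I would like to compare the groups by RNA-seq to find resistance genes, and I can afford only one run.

Check those labels before paying for sequencing. DMEM's calcium, about 1.8 mM, can suppress the measured response, probably through platelet activation before contact with the cells. Your resistant group could therefore include responsive lines.

Start with an EGTA titration, ahead of serum withdrawal or higher platelet counts. Thrombin would be misleading because it skips the tumor-triggered activation that might distinguish your lines.

1. Keep washed platelets at 2–4 × 10⁸/mL in room-temperature PBS containing 0.2% disodium citrate and 1% BSA.
2. Refeed confluent 24-well cultures with 220 µL of medium.
3. Assign buffer, platelet and TGF-β (20 ng/mL) wells to each of 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. Keep this close spacing, because about 2 mM may help while more than 3 mM can wipe out most induction.
4. Add EGTA at the last moment before platelets. Calculate its volume as target concentration × final volume ÷ stock concentration. For 2 mM in 240 µL, use 4.8 µL of 100 mM stock.
5. Bring platelets to about 2 × 10⁷/mL.
6. Wash them off and collect RNA after 18–20 hours. For protein confirmation, feed parallel wells two volumes of medium at 24 hours and collect on day three.
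7. Select the dose that maximizes platelet induction while sparing attachment, basal expression and the TGF-β response. Test pathway involvement by giving 5 µM SB431542 for 30 minutes beforehand.

Now regroup the lines, looking at starting expression alongside fold change. A line already rich in vimentin may have little room to rise, and persistent E-cadherin does not establish resistance.

Support for this adjustment is narrow and the mechanism is unconfirmed, so measure the gain over zero EGTA in each line. Changing medium requires another titration, especially if it contains less calcium. Interpret junction or aggregation findings cautiously, since chelation can affect both.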